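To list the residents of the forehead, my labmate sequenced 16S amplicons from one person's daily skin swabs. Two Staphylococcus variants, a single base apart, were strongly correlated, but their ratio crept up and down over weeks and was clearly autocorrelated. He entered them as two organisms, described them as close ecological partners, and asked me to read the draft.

The partnership may be one bacterium correlating with itself. Strains can each carry both variants in different copy proportions, so strain turnover moves the ratio even though the sequences share cells. Before claiming two organisms, classify both and BLAST them against whole genomes of the matching species and their relatives. If one genome contains both exactly, at separate loci, merge this tightly correlated pair and mention that several strains may contribute. If none does, call it unresolved and count it both ways, because assemblies often collapse rRNA copies. Sequencing this person's isolates would test it directly.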